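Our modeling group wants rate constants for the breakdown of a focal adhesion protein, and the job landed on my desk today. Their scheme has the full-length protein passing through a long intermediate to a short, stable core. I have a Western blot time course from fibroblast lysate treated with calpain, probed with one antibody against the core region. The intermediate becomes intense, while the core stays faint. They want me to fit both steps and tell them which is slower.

The fit needs molar amounts, and so far I only have antibody signals. A faint core suggests a slow second cut, but it could also be an abundant product that blots poorly. Keeping the whole epitope does not ensure equal detection, even on a denaturing blot, and linear imaging cannot repair that. The effect is only sparsely documented, so I must find its size here.

1. I will digest purified substrate with tenfold steps of calpain from 0.01 to 10 U/ml, choosing doses where each form accumulates.

2. I will split each digest between Coomassie staining and blotting, adding antibodies to both ends if available. This is the decisive check, because a well-stained core that hardly blots would undermine the apparent slow step.

3. I will identify the bands by mass spectrometry, comparing peptide coverage with the intact protein, since migration can misrepresent mass. To confirm the cuts, I will delete about six residues around each site. Removing two might only partly block cleavage.

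4. From dilutions within both linear ranges, I will calculate n = C/M and r = W/n. Here C is stain intensity, M is sequence-calculated mass and W is blot intensity for the same load. Dye binding depends on composition, so r is approximate.

5. I will add reference digest to already denatured fibroblast lysate, check that the factors hold and establish each fragment's detection limit. A bright intermediate is no control for the core.

6. I will convert each time-course intensity I with 100 × (I/r)/Σ(I/r), after checking that this recovers the stain-based composition of a separate digest. If the factors agree within error, raw fractions will do. If the core is barely detectable, I will switch antibodies or use targeted mass spectrometry of gel slices.

Only then will I fit the constants, noting that they cover three tracked forms in lysate and do not establish cleavage in living cells. Any repeat needs its own lysate titration, since comparable cleavage may take roughly ten times more enzyme than with purified substrate.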